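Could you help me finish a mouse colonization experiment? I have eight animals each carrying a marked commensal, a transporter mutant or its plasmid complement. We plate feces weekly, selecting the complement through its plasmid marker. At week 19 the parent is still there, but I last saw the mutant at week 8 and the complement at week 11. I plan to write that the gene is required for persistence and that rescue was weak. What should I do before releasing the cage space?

Keep all the mice for a shared terminal sampling day. So far you have measured how long shedding stays detectable. Both missing strains could still be resident, and the complement could be as abundant internally as the parent.

1. Take a last pellet from each mouse immediately before necropsy.
2. Using clean instruments for each site, collect proximal small intestinal, ileal, cecal and colonic contents separately.
3. Weigh, homogenize and dilute them, then spread them on your usual selective agar.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives that sample's detection limit.
5. Report loads and positive fractions by site, comparing strains with Kruskal–Wallis and Dunn's tests.

Also use a chromosomal marker, since cells that lost your plasmid would be invisible under plasmid selection. Verify colonies from mice with negative pellets before describing carriage without detectable shedding.

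Give separate verdicts on rescue of shedding, load and distribution, remembering that a nonsignificant difference does not establish equivalence.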